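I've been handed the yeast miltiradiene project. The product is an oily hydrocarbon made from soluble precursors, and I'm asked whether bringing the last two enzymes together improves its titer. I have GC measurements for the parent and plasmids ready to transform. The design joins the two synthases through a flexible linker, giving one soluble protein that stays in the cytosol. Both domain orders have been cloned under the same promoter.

Is there any reason to relocate each enzyme separately first? That matters when enzymes are anchored on lipid droplets, where they appear to compete for limited surface and a pair can do worse than the better one alone. Reports on that penalty are mixed, so with droplet anchors I'd check it by running the pair beside the best single fusion.

But this protein stays in the cytosol. Nothing in the design takes up droplet surface, and there is no inward or outward anchor orientation to choose. An oily product doesn't change that. A series of singly anchored strains wouldn't answer the question I was given.

I'll go ahead and join the enzymes as planned. I'll transform both domain orders and grow independent transformants beside a control expressing the unlinked synthases, with matched copy number and harvest time. Then I'll measure miltiradiene by GC with an internal standard, record cell density, and blot to see that the fusion is intact. If either order reproducibly beats the control, I'll keep it.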